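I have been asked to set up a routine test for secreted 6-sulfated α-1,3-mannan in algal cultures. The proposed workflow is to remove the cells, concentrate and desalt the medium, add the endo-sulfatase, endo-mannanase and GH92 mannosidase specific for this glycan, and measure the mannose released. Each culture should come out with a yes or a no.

A signal arises only when the enzymes work and the assay sees their product. Concentrating medium retains other polymers, which may stop digestion altogether, so I must enrich the mannan by anion exchange, eluting at high salt and desalting before digestion. The product is largely mannose-6-sulfate, so I also need an exo-acting sulfatase before measuring mannose. The inhibition rests on limited observations, and I can check it by comparing mannan spikes in sample and buffer. Without purification, a suitable readout and good spike recovery, my "no" is only "inconclusive".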